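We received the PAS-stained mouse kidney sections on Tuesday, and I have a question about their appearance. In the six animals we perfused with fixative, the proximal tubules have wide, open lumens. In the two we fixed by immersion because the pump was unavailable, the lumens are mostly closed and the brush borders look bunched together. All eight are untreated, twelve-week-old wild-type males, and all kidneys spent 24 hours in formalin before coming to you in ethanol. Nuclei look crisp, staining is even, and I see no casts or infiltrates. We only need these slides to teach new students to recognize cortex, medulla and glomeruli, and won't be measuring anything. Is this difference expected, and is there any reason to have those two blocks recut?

Yes, the difference is expected, and there is no reason to recut those blocks. Proximal tubules are held open in life by the flow of filtrate. When the blood supply stops, they collapse and their cells swell before immersion fixative can reach them, crowding the brush borders into the center. Perfusion fixes them while they are still open. Deeper sections would look the same, and crisp nuclei and even staining with no casts or infiltrates are what you want from healthy, adequately fixed kidneys.

All eight are suitable for teaching cortex, medulla and glomeruli. For the class, I would use them this way:

- Start with the perfused sections, where the open lumens make individual tubules easier to follow.
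- Show an immersion section next, since it resembles much of the routine material students will meet. The magenta brush border still identifies proximal tubules when the lumen is closed.
- Label the slides with the fixation method so that nobody mistakes the collapse for injury.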